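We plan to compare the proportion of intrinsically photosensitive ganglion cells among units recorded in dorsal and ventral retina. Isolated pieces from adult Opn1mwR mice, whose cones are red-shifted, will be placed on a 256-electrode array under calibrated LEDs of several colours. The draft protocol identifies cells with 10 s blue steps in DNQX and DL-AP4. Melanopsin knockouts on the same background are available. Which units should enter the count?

The primary count will include every unit passing either of two tests, since short steps under blockade can overlook about two thirds of putative cells in this preparation.

The spectral test will precede the drugs. We will interleave ten melanopsin-high and ten melanopsin-low steps from darkness, each lasting 10 s, 80 s apart. Spectra will be cone-matched and bright enough for expected transient rod saturation. Passing requires greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) without an equivalent onset increase.

The blockade test will follow, comparing peak firing with baseline at the same threshold. We will tabulate both groups by region. Demanding agreement would eliminate nearly every candidate.

Knockouts will provide false-positive estimates, which sparse data put at possibly a third of each test's positives.

Findings vary between laboratories, so our first few retinas will also receive 60 s blockade steps, and we will shuffle spectrum labels to estimate chance. If spectral-only units do not exceed chance, we will remove that test. If longer steps recover most, we will adopt them. Otherwise, both tests stay.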